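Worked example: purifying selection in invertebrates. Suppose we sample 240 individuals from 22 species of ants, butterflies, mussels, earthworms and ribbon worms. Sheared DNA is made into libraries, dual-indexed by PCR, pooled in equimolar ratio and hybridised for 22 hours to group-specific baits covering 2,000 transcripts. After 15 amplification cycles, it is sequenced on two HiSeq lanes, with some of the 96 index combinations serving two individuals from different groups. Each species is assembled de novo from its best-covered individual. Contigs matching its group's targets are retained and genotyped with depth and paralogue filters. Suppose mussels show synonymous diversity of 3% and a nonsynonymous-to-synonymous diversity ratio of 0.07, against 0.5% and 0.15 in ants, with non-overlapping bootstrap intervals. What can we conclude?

The measurement is a count of alternative bases among reads assigned to an individual and a contig. True alleles produce that signal, but so do foreign reads. Sequence from a related species is especially misleading, because fixed differences are mostly synonymous and would both raise synonymous diversity and lower the ratio.

The reused indices are an unlikely source. They join individuals from different groups, whose coding sequences are generally too divergent to map to each other's retained contigs. Index exchange during the 15 pooled amplification cycles deserves more thought, since it can move reads between close relatives. Yet if mussels really resembled ants, this would have to create false heterozygotes at about 2.5% of synonymous sites. Exchange typically affects, roughly, a fraction of a percent to a few percent of reads, well short of the allele balance of a heterozygote at adequate depth. It could add errors in poorly covered individuals, but is unlikely to produce a sixfold difference after filtering.

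Collapsed paralogues could also mimic polymorphism. They tend to show excess depth and heterozygosity in nearly every individual, however, which is what the filters target. Enough would have to escape to supply most of the mussel variation, whereas 3% is unremarkable for abundant broadcast spawners.

The contrast can therefore be taken as biological. Mussels have about six times the synonymous diversity of ants but only about 2.8 times the nonsynonymous diversity, 0.21% against 0.075%. This supports more effective purifying selection in mussels, as expected if their larger effective populations remove more weakly deleterious variants. It does not isolate population size as the cause, since the groups also differ in life history and in the genes targeted, and may differ in mutation rate.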